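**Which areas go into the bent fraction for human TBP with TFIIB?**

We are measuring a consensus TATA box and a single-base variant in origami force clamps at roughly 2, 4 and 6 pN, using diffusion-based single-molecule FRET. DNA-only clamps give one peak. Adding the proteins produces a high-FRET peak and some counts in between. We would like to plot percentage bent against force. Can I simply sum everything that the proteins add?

**Best answer**

Not until you have tried those proteins on both labelled promoters without the clamp. In-between counts can depend on having protein and origami together, so a DNA-only clamp says nothing about them.

Record free duplexes with and without proteins, keeping concentrations, buffer and burst selection unchanged, and use them to place the unbent and bent peaks. Include a 0 pN clamp by severing the spring.

If the duplexes lack the middle counts while clamps show them for both promoters, each protein combination and all forces, add a third Gaussian of fixed area. Set it from your best-separated normalised histograms, then plot A_bent/(A_bent + A_unbent). Summing everything would raise the low points most and flatten your curve. Confirm that one area gives acceptable residuals everywhere and that reasonable changes preserve the trend.

If the counts occur on duplexes, or move systematically with force or TFIIB, keep the area free and consider dye effects, rapid exchange or an intermediate. This background remains unexplained, so publish the controls for your own construct.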